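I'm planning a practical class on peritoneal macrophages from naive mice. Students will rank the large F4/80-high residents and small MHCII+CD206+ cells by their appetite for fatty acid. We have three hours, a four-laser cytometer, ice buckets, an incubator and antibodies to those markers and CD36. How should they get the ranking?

Your antibodies make it tempting to judge traffic by what sits in one place. That amount depends on how fast things leave, too. A drug-induced metabolite can fall inside cells, possibly through export, and be overlooked by someone who searches only for increases there.

Staining on ice likewise sees just the cell surface. CD36 that has moved inside goes uncounted, which probably explains why your students would pick the wrong winner.

The small cells show less CD36 in the cold but take up more fatty acid, and MHCII-high cells gain surface CD36 within 20 minutes of warming. CPT1A and mitochondrial potential rank them correctly, whereas size doesn't. Have the class measure uptake itself. Incubate a million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16. Wash twice in cold BSA-containing buffer, stain for viability and subset markers, and acquire immediately, comparing the subsets from each mouse.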